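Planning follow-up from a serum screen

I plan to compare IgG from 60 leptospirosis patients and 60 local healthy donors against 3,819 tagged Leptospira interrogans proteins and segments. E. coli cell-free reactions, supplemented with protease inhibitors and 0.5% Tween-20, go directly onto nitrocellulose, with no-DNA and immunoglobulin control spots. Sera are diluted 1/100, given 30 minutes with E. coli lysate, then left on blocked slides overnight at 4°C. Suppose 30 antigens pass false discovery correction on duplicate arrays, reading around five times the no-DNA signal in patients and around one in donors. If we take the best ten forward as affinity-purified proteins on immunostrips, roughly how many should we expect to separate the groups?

Transfer to strips depends mainly on whether the array signal comes from the leptospiral protein itself. Each spot contains a whole E. coli reaction, and most people have antibodies to E. coli, so it is reasonable to ask whether a 30-minute absorption is enough. To produce these hits, however, the leftover antibodies would have to be stronger in patients and favour 30 particular spots. The same extract, inhibitors and detergent are present in every reaction, including the no-DNA controls. A fivefold signal over those controls, with donors at baseline, points to the expressed antigen, which is what purification retains.

Picking the best ten from thousands will inflate their apparent performance somewhat. With 60 people per group, duplicate arrays and false discovery correction, though, a fivefold difference is far beyond what selection noise would usually produce. At a 5% false discovery rate, you would expect roughly one or two false hits among all 30, and they would be least likely to rank at the top.

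The change of format could cost an occasional antigen, because a purified protein may fold or bind to the membrane differently. On the other hand, both assays use nitrocellulose, patient sera generally recognise several epitopes per protein, and strips let you load a controlled amount of antigen with much less background. Individual patients will still differ in which bands they recognise, so a protein can separate the groups without detecting every case.

Assuming that the proteins purify adequately and you test the same or comparable sera, expect most of them to separate patients from donors: roughly eight or nine, and quite possibly all ten.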